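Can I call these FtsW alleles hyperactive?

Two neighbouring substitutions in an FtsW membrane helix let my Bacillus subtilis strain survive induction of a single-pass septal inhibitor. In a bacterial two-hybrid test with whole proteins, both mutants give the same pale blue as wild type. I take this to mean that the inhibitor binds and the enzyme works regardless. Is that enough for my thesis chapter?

Not yet. Whole proteins can give unchanged colour even when septal recruitment is essentially gone. Put each allele at the native locus and count how many independently marked division rings contain fluorescent inhibitor, checking that the fusion is intact and equally abundant. Then, if a stable inhibitor segment localizes alone, repeat the two-hybrid test with it beside the whole protein. Empty rings and reduced segment binding, with normal cell length when uninduced, support failed recruitment. Pursue hyperactivity or tolerance if recruitment persists or the cells are short.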